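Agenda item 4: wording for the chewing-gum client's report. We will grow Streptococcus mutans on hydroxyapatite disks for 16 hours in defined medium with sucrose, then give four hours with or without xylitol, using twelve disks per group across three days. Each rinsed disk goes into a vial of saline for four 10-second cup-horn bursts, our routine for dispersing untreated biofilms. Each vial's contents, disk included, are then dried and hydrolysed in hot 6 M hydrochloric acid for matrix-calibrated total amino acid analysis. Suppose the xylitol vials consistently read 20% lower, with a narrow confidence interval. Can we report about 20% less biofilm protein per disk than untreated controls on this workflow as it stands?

The number coming off the analyser is the amino acid content of a whole vial, and I want it to stand for biofilm protein on one disk. My first hesitation is the sonication, which was established for untreated biofilms. Xylitol could alter the matrix and change how readily cells come off. But nothing is sampled from the suspension. The disk and liquid are dried and hydrolysed together, so protein is counted whether it detaches, clumps or stays stuck. Dispersal efficiency drops out.

The dissolved hydroxyapatite brings plenty of calcium and phosphate into the hydrolysate, but both groups carry the same load and the calibration accounts for the matrix. Acid destroys tryptophan and some of a few other residues, which should remove similar proportions on both sides and leave the ratio nearly intact.

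Does the total pool anything that could move separately? Cell wall peptides and free amino acids contribute, but protein should dominate, so they would need a very large selective change to produce a 20% fall. Defined medium and rinsing leave little room for carried-over protein. The rinse could remove more of a loosely attached biofilm, yet what remains after identical rinsing is the ordinary meaning of biofilm on a disk.

Twelve disks per group over three days, with a consistent difference and a narrow interval, make one odd batch an unconvincing explanation. The proposed wording also stays with protein relative to controls, so it does not depend on whether xylitol slowed growth, killed cells or loosened them.

I would be confident reporting about 20% less biofilm protein per disk than untreated controls, measured by total amino acid analysis under these conditions. The workflow can stand unchanged.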